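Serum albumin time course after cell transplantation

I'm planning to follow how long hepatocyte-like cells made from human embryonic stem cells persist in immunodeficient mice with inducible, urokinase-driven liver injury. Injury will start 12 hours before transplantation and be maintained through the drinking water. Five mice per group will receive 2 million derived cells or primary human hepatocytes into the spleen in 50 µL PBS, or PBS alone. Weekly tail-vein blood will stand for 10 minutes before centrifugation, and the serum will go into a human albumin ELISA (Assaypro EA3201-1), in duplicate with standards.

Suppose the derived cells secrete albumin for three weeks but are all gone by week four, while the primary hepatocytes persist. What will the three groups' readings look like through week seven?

Mouse albumin is abundant, so could it register as human? Human-selective ELISAs discriminate well between the two, and any residual signal would also appear in the PBS mice, so it could not explain a graft-dependent rise and fall. Human albumin's half-life in mice is roughly a day or two, so weekly readings will follow secretion with little lag.

The PBS group should therefore stay at background throughout. The primary hepatocyte group should stay positive through week seven, probably rising as the cells expand in the injured liver. The derived-cell group should be positive for weeks one to three, fall sharply at week four, and sit at or near background from week five onward.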